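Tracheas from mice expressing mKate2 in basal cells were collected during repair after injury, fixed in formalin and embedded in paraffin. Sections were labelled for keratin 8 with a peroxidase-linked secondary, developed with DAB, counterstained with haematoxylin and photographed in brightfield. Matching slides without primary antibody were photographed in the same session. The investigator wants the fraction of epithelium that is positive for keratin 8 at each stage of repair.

Begin with what makes a pixel count. A threshold accepts any source of sufficient signal, so the measured area is the stained area plus the area of other sources, minus their overlap.

Under fluorescence illumination, mKate2 can be one of those sources. It can remain fluorescent in dewaxed paraffin sections, and Texas Red optics would add the expressing cells to an Alexa Fluor 594 stain.

Here the images are brightfield, and contrast comes from absorbed light. Reporter emission is negligible beside the transmitted lamp light, and the protein contributes no appreciable colour to a thin section. Its term drops out, leaving the ordinary DAB analysis valid.

For each colour channel, optical density is −log10(I/I0), where I is the pixel intensity and I0 is the intensity through blank glass. The densities of the two stains add approximately, so use colour deconvolution to separate DAB from haematoxylin. Set a single DAB cutoff from the no-primary slides and outline the epithelium. The required fraction is then the number of DAB-positive epithelial pixels divided by the number of all epithelial pixels.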